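Light scattering is meant to tell vaccine developers whether an antigen fused to a self-assembling peptide forms particles. Yet a fusion that looks unassembled can still boost antibody responses, possibly by assembling weakly in tissue. A candidate can thus fail a screening test while having the biological effect.

**Exercise**

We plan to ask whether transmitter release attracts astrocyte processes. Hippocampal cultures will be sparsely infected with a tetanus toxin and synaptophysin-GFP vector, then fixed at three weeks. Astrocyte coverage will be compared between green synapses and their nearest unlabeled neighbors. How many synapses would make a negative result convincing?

**Solution**

Group membership depends on a visible sign, and such rules miss cases that act without showing it. Here GFP corresponds to particle size, and silencing to the antibody response. The toxin cleaves the release protein VAMP2 at expression levels too low to see, so silent synapses enter the control group. If they make up a fraction f, the measured difference is roughly (1 − f) times the real one. Extra synapses only make that shrunken estimate more precise.

No number is sufficient by itself, because many GFP-negative terminals can have lost VAMP2, however strict the cutoff. Infect sister cultures on the same day with either the toxin vector or a matched reporter-only vector, and measure only GFP-positive synapses in each. Then calculate replication in coverslips, treating culture preparation as a block.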